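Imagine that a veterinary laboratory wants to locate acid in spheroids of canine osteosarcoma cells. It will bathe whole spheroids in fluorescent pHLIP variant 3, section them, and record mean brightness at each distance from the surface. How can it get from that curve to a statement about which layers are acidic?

At depth d, background-corrected brightness has two possible contributions: P(d) = I(d) + N(d), where I is acid-dependent insertion and N is nonspecific labeling. P alone cannot separate them. A rim can glow through N, and P need not fall inward.

Non-inserting K-pHLIP lacks I, so its signal shows where N occurs. Wherever pHLIP labels and K-pHLIP does not, insertion remains.

The canine profile is untested, so measure both curves in separate, minimally necrotic spheroids, starting with 2 µM for 24 hours and fixed imaging settings. Call only viable layers labeled by pHLIP alone acidic.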